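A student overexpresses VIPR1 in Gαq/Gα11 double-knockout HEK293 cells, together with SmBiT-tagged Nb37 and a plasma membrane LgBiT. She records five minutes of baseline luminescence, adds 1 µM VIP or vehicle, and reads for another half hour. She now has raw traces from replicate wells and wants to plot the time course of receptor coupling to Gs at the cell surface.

**1. Most people would first normalize to baseline and subtract vehicle. How is that done?**

Divide each well's luminescence, L, by its mean baseline, L₀. At every time point, calculate ΔLum = mean(L/L₀, VIP) − mean(L/L₀, vehicle). This corrects for differences in starting brightness and for drift shared across wells.

**2. When would that curve overstate Gs coupling, and does it here?**

Nb37 also reports a Gq/11-dependent signal when a receptor activates both families, as VIPR1 normally does at the plasma membrane. In ordinary HEK293 cells, she would pretreat with the Gq/11 inhibitor YM-254890 at 1 µM for 30 minutes, keep it present during the read, and measure the remaining response. Her cells lack both Gαq and Gα11, however, so that extra signal cannot arise.

**3. What should she do with her traces?**

She should plot ΔLum against time and report it as Gs coupling in this cell line, including the earliest points. The inhibitor should have no effect in these cells, so there is no reason to repeat the plate with it.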